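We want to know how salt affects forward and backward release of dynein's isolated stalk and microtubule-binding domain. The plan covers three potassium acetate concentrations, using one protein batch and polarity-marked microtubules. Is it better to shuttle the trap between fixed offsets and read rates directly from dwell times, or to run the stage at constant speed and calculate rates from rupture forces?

Best answer: The direct reading hides an assumption, namely that a sudden rise in force has no lasting effect. Wherever an interaction remembers its loading, a rate labelled with one force also reflects the jolt that preceded it.

Shuttling gives this fragment just such a jolt. Forward release comes out faster than under slow loading, while backward release agrees, creating an asymmetry that ramps don't find. The brief loading spike is a possible explanation. Whether the discrepancy varies with salt is unknown, so you might build an electrostatic account of direction sensing around a response to your instrument.

Use the stage, slowly, and let those measurements decide whether the protein is asymmetric in each buffer. Aim for 5–6 pN/s throughout, with 0.06 pN/nm at 90 nm/s where binding is strong, or 0.025 pN/nm at 225 nm/s where it is weak. Discard attachments that start under load. For each direction, calculate k(F) = r(F)p(F)/S(F), where p is the rupture-force probability density, S is the fraction surviving to F, and r is the loading rate fitted over the 200 ms before rupture.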